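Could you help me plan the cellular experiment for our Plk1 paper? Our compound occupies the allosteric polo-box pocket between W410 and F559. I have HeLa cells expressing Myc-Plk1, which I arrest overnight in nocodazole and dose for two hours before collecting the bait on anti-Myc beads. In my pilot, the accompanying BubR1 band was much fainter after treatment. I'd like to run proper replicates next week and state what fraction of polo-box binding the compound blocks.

Change the partner you measure before running replicates. BubR1 needs a docking phosphate supplied by Cdk1, and Plk1 helps keep Cdk1 active. Probably through this feedback, treatment can remove a third to over half of the recovered BubR1 without competing with it. Neither nocodazole nor okadaic acid reliably prevents this. Use PBIP1/CENP-U, whose docking site Plk1 makes itself.

1. Make Myc-Plk1 F559D as a resistant bait. Confirm in vitro that it binds phosphopeptide and withstands your compound. Expect a little under twofold weaker peptide binding. A binding-dead mutant is unsuitable because it has no docked partners to lose.
2. Arrest wild-type and F559D bait lines together, give each compound or vehicle, and save input before precipitating.
3. Choose a gel that separates the PBIP1 forms and an antibody that recognizes the phosphorylated ones. Probe for Myc and BubR1 too.
4. Quantify shifted and underphosphorylated PBIP1 separately in the inputs. If the shifted form drops, dose more briefly or use less compound. This matters even with a clean mutant control, because resistant bait can maintain priming that wild-type cells lose.
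5. For each precipitate, calculate R = background-subtracted slow-migrating PBIP1 / Myc bait. For each line, calculate F = R(compound) / R(vehicle). Report 1 − F for wild type as apparent inhibition.
6. Compare the lines. Direct blockade should lower wild-type F while leaving mutant F close to 1. Any decrease on fully resistant bait is indirect or off-target.
7. If both decrease, you can estimate direct inhibition as 1 − F(wild type) / F(resistant). Label this an untested correction that assumes equal, multiplicative indirect effects in the two lines.

The evidence behind this plan is limited, and other groups' experience is mixed. Your BubR1 blot from the F559D line will show whether the indirect loss occurs in your hands. Restrict your conclusion to phosphorylation-dependent binding, since partners such as β-catenin fall outside this assay.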